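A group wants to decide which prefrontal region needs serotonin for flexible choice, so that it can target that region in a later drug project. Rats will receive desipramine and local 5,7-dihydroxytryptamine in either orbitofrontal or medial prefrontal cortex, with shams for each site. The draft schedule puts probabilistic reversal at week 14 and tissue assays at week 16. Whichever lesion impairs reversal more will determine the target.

Start with what produces the measured concentration. Let D be the early deficit in percentage points of sham, and let R(t) be the fraction of that deficit restored by time t. The remaining deficit is then d(t) = D × [1 − R(t)].

Local infusion largely spares raphe cell bodies, so R rises, probably through axonal regrowth. Both regions lose roughly 80 to 90% at three weeks. By about three months, however, orbitofrontal R can reach one, while medial prefrontal recovery remains partial. The draft could thus compare a recovered region with a depleted one and select the wrong target.

Now consider detection. A difference between two means has standard error SD × √(2/n). For 80% power at a two-sided alpha of 0.05, d must be about 2.8 standard errors. Solving and adding a small-sample correction gives n ≈ 16 × (SD/d)² + 1 per group. With an assumed SD of 30 and d of 80, four rats suffice. As d approaches zero, n grows without limit, so sampling time matters more than numbers.

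The design follows from these relations.

1. Chart the stages against time since surgery, and pretrain so that reversal starts near week three.
2. Collect separate, identically infused rats for each region at that point, with their own shams. Power verification on them, using your variance and allowing for attrition.
3. Add a collection at the end of reversal if depletion must persist throughout. The shape of R(t) is poorly known and needs piloting for other doses.
4. Test raw serotonin, noradrenaline and dopamine against shams in both regions. Avoid ratios between regions, since orbitofrontal lesions can raise medial prefrontal serotonin.
5. Expect week-16 orbitofrontal values near sham, and exclude no rat for that reason.

Choose the target from the early behavior, with the procedure verified for both sites even though individual lesions remain unconfirmed.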